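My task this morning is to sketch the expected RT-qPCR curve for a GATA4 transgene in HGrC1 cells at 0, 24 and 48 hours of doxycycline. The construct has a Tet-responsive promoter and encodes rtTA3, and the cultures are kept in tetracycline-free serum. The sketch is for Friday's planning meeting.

The host's history decides this curve. HGrC1 retains tTA from its Tet-Off immortalization, and tTA will already be driving GATA4, especially in this serum. Doxycycline just substitutes rtTA3 at the same operators. I will draw a high, roughly flat line and mark the flatness as inferred. To check it, I will run treated and untreated wells, take ΔCt as transgene Ct minus reference Ct, and calculate 2^(untreated ΔCt − treated ΔCt). I will show baseline ΔCt too, since scaling time zero to one would hide that expression.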